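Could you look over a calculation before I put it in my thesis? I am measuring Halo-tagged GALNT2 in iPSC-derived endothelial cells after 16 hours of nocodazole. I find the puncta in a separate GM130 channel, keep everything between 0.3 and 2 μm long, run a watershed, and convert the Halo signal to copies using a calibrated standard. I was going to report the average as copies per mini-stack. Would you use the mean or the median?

Averaging over puncta is the usual choice, but it treats each punctum as one mini-stack, and in endothelial cells about half may be two joined together. That would make your mean around 50% too high, while the median could land on singles, doubles or the gap between. Pairs are about 1.2 μm long, so your filter admits them, and watershed may not separate them.

Here is what I would do instead.

1. Turn off the watershed, deconvolve, and measure the long axis, L, of each GM130 object.
2. Score it as max(1, round(L/l)) stacks. Use 0.6 μm for l until you have your own single-stack measurement.
3. Within each cell, divide the summed background-corrected copies by the summed scores. That is your thesis number.
4. Check that doubles are about twice as bright as singles and that singles alone give a similar answer.

Other groups' experience is mixed, and your cells may behave differently. State the proportion of doubles you find, and verify a sample with STED or electron microscopy.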